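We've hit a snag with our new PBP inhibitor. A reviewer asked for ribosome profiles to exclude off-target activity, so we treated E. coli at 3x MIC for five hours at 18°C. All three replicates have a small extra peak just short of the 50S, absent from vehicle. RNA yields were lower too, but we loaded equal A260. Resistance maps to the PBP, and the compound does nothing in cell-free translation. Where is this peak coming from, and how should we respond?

My best bet is damaged 50S from cells lysing through PBP inhibition, which also fits the low yields. Vancomycin, another wall inhibitor, can give a peak near 40S after hours in the cold, though lysis is only the suspected cause. Equal A260 loading can't correct for degradation. Indirectly stalled assembly in the cold comes second, since true 50S precursors run there too. Your resistance and translation data make a ribosomal target unlikely.

Repeat at 30 minutes, one hour and five hours alongside an established beta-lactam with similar PBP preference and your resistant mutant at the same absolute inhibitor concentration. Follow OD600 and microscopy, and check the peak's 23S for fragmentation or precursor ends. Judge off-target activity from the early samples, since blocked assembly should show up quickly.

If the peak follows lysis, appears with the beta-lactam and vanishes in the mutant, show the reviewer all the traces and report a secondary consequence of PBP inhibition. If it persists in the healthy mutant, investigate a second activity, since cell-free translation doesn't test assembly.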